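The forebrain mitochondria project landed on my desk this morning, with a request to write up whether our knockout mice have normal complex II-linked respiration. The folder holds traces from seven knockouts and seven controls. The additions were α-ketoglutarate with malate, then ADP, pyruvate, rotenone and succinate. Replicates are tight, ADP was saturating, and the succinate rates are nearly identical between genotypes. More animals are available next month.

I must repeat this with glutamate replacing α-ketoglutarate before I call the knockouts normal. Even after rotenone, α-ketoglutarate can lower succinate respiration by some two fifths or more and conceal a deficit of around a fifth. The likely inhibitor is oxaloacetate, which glutamate removes by transamination. Tight replicates cannot exclude inhibition in both genotypes.

I will load 10 mM glutamate and 2 mM malate, followed by 2 mM ADP and 10 mM pyruvate. Next come about 1.5 µM rotenone and 10 mM succinate, both checked by titration. After the plateau, atractyloside will give me the non-phosphorylating rate. I will compare absolute rates and cross-check with succinate added before rotenone, again with glutamate.

Support for this effect is slim, so each preparation also gets a separate α-ketoglutarate run. One minus its succinate rate divided by the glutamate run's rate gives my own estimate of suppression.

For now, my draft will say that succinate-supported respiration was similar in the presence of α-ketoglutarate, malate and rotenone, and that inhibition may have masked a difference.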